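Two vesicle preparations give the same pattern on a detergent agarose gel, and a hurried reader declares their protein aggregates identical. But only detergent-resistant material survives, and small assemblies are poorly resolved. Chemically linking the proteins before adding detergent, then using another gel, can expose large differences.

The general point is that a method suited to one form of something can leave other forms out of the inventory without any sign of failure.

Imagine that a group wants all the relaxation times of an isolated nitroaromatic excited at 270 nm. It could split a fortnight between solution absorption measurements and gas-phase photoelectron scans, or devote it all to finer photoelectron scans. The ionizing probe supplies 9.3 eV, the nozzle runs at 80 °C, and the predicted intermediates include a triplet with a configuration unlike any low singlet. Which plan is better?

The second plan entrusts a varied population to a single selective method, so whatever that method rejects stays uncounted. The probe corresponds to the gel, and the unusual triplet to the small assemblies. If that triplet has a deep electron vacancy, ionizing it probably requires reaching a high cation state, perhaps beyond 9.3 eV. The cascade would seem too brief however fine the scans. Unlike the proteins, this intermediate cannot be chemically fixed, so the detection must change.

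The group should split its time, since an unobserved step may be slow and merely hidden. Start with transient absorption in an alkane at 270 nm, using magic-angle polarization, and seek a picosecond decay matched by a rise. Calculate whether each state's correlated cation is accessible. Where it isn't, arrange extreme-ultraviolet probing to obtain the gas-phase lifetime, because solution values can differ greatly.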